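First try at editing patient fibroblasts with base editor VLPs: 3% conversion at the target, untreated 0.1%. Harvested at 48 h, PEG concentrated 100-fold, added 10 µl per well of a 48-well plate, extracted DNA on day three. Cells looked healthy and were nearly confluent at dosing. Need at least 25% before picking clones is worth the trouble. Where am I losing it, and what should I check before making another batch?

I suspect too few active particles per cell, compounded by crowding. Use leftover prep to check:

- For potency, titrate on 293Ts if they carry the target. Otherwise measure Cas9 and p30 against a working batch. Both low suggests poor production, while low Cas9 alone suggests poor loading. If a cytosine editor loads poorly, native Gag codons may be limiting the fusion's expression, so try human-optimized ones and remeasure.
- For delivery, dose fibroblasts at 40 to 50% confluence with 10, 25 and 50 µl. Compare with and without 4 µg/ml polybrene plus spinning at 800 g for an hour, and read on day five.
- For the guide, confirm that your base sits around positions 4 to 8, and include a validated control guide next batch. If only that edits, change guide or editor.

If you stay below 25%, try a second dose, then electroporate editor mRNA with synthetic guide.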